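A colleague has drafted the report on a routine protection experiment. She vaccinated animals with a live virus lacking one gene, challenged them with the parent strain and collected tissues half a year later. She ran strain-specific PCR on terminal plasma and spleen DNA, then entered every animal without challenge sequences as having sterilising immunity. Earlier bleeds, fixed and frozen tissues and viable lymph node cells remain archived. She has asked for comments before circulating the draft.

The half-year between challenge and necropsy is the detail that matters. It gives an animal ample time to become infected and then suppress or clear the virus, so her protected group may contain two different outcomes. The protein missing from the vaccine offers a way to tell them apart, and I would request the following work.

First, she should extend both strain-specific PCRs to the serial plasma, other tissue DNA and cell-associated RNA. She should also compare antibody to a shared viral antigen before and after challenge. A boost backs up overt infection, but its absence cannot exclude a contained one.

Second, and most importantly, she should test every animal's lymph node cells against the missing protein, leaving out any portion the vaccine retains. She can use 15-mers with an 11-residue overlap at 5 µg/ml for roughly 14 hours, adding costimulation and a secretion inhibitor. The panel should cover CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

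Third, she should subtract the medium-only percentage from the stimulated percentage for each cytokine combination. A starting threshold of 0.01% must go up if counts are low or negative controls cross it. Vaccinated, unchallenged animals are the best controls, with pre-challenge cells in support.

Fourth, she should stain spleen with an antibody that sees only the wild-type protein, reading it blind beside uninfected, vaccine-only and challenge-only sections. The signal may be diffuse, with few foci, and may have vanished while T cell memory remains.

Finally, the table needs rebuilding. Animals with confirmed challenge viraemia have overt superinfection. Those with only reproducible T cell responses, staining or trace challenge nucleic acid belong separately under probable controlled or cleared infection, with more confidence where assays concur. "No evidence of infection" requires all challenge-specific tests to be valid and negative, without a boost. Gaps or borderline readings make such animals indeterminate.

She should confirm that the deletion has not been repaired and that the vaccine expresses none of these epitopes. The report should admit that the approach rests on little evidence, has unknown accuracy and proves neither continuing replication nor sterilising immunity.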